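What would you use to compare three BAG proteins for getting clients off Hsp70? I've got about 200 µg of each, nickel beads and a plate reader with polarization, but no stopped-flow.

I'd use fluorescence polarization with a fluorescein-labelled Hsp70-binding peptide. Preincubate about 25 nM peptide with 1 to 5 µM Hsp70 and a little ADP in buffer containing potassium and magnesium until the signal plateaus. Then add BAG protein, ATP and 50 to 100 µM unlabelled peptide together.

Titrate each BAG from 0.05 to 5 µM in 20 µL wells, which your 200 µg will cover in triplicate, and compare fitted release rates. Include controls without BAG and without ATP. Read a few wells at a time, and if release outruns you, lower the temperature or BAG concentration. Including 5 mM phosphate slows basal ADP release, widening your window.

Save the nickel beads for confirming the ranking with a full-length client, with the His tag on just the captured protein.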